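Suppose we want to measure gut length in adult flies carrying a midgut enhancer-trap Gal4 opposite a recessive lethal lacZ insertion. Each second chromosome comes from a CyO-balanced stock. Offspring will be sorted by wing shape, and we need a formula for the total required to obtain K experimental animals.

A hasty answer, 3K, assumes that flies with both insertions live. Zygotes form 1:2:1 and CyO homozygotes die, so relative survival v gives a straight-winged fraction f = v/(2+v).

For 109-30-Gal4, inserted in *sickie*, over lethal sick^NP0608, v is about zero, although this is only briefly reported.

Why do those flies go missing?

The chromosomes fail to complement. The driver may impair *sickie*, or both may share another lethal. Neither explanation is established.

Your pair could differ. Identify the host gene and measure f in a small cross. Raise K/f if survivors are healthy, and redesign if none appear.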